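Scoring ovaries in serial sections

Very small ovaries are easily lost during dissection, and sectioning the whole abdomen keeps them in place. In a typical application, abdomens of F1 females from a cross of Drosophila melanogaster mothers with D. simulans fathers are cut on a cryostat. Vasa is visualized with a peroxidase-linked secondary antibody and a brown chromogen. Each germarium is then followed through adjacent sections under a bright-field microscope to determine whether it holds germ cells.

A hurried tally can record populated germaria as vacant if the primary antibody is the DSHB rat monoclonal. This reagent reacts with melanogaster Vasa and fails to react with simulans Vasa, yet the latter alone is detectable in hybrid germ cells up to and including stage 3. Sectioning and longer color development cannot supply the missing target. Brown older chambers show only that the procedure works where melanogaster Vasa is present.

Begin instead by sectioning both parental species and selecting a primary that labels the germaria of each under identical processing. Establish development time on hybrid germaria, allowing for pale staining, alongside a control without primary antibody. Examine neighboring sections for alpha-spectrin and Traffic jam before accepting a germarium as purely somatic. Count each germarium once, and report the proportion occupied together with the antibody and sampling rule.

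The late appearance of melanogaster Vasa rests on limited, qualitative evidence. To test it in local stocks, apply the two Vasa antibodies to alternate sections and determine how often the monoclonal misses a germarium that the other labels.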